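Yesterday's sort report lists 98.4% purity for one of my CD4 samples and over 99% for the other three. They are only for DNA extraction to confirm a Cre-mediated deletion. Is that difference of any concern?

No, 98.4% is an excellent purity, and that difference is within normal variation between sorts. Go ahead and extract all four.

The few contaminating cells could give a faint floxed band on endpoint PCR, or roughly 1 to 2% residual floxed allele by qPCR, so don't read a trace signal as incomplete deletion. Run Cre-negative floxed DNA alongside as your undeleted reference.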